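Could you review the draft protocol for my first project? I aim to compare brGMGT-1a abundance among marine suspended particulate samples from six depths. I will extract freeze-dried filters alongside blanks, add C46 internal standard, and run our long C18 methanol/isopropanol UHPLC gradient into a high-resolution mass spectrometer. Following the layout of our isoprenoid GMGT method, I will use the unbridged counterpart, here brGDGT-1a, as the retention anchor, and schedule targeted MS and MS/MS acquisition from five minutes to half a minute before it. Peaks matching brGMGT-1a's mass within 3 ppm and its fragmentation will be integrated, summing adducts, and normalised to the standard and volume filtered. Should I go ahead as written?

Your preparation looks suitable. Freeze-drying should leave these stable ether lipids intact, and the blanks cover contamination from filters and solvents. The C46 standard won't ionise exactly like your analyte, but a constant response difference cancels when you compare depths. Sea salt can shift signal towards sodium adducts, which summing adducts largely accommodates.

Identification needs more thought. The bridge in brGMGT-1a removes two hydrogens from brGDGT-1a, as does the cyclopentane ring in brGDGT-1b. The two therefore share a formula, and no mass tolerance will separate them. Your fragmentation requirement addresses this, because the unbridged compound can lose a single alkyl chain whereas the bridged chains stay joined. However, that only helps if the right peak elutes while you are acquiring.

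The schedule discards everything outside a 4.5-minute interval, including the anchor itself. It assumes that bridging moves a branched tetraether earlier by about as much as it moves an isoprenoid one. Earlier elution on C18 is plausible, since a bridge can reduce contact with the stationary phase, but the size of the shift depends on chain length, bridge position and the gradient slope at that point. Your branched compounds are smaller and elute in a different part of a long gradient. As I recall, brGMGT-1a also occurs as several isomers, which need not move together. I don't know their offsets on your column, and nothing in your draft establishes them.

As written, you run a real risk of recording false absences or partial totals that reprocessing cannot repair, even though the standard and blanks look fine. Before running the series, inject a pooled extract, or preferably one known to contain brGMGTs, with full-scan MS and targeted MS/MS across the whole gradient. Locate the anchor, brGDGT-1b and every brGMGT-1a isomer, then set your window from those observed times.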